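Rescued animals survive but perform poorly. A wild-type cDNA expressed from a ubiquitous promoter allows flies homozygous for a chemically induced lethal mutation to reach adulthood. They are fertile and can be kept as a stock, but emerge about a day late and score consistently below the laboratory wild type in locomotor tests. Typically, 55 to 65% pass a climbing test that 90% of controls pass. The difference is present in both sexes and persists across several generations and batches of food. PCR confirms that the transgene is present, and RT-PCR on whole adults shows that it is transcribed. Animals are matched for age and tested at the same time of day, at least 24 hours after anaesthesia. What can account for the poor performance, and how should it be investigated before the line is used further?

The likeliest cause is a second mutation on the mutagenised chromosome. Chemical mutagenesis leaves many lesions, and making the lethal homozygous also makes linked recessives homozygous, which the cDNA cannot correct. Incomplete rescue is a close second, because RT-PCR on whole adults says little about protein in neurons or muscle. The transgene itself or the general background could also contribute.

These can be separated as follows, with the first three crosses set up in parallel.

1. Test the transgene in flies carrying the mutation over a small deficiency or an independently derived allele. Normal climbing and timing implicate linked recessives. Use that combination for experiments, or backcross through females for at least six generations, following the lesion by genotyping and keeping several independent lines. Tightly linked mutations may persist.

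2. Test the transgene without the mutation, at the same copy number as in the stock. Poor performance indicates overexpression, ectopic expression or insertion damage. A defect confined to homozygotes of one insertion suggests the site and calls for another insertion, whereas one shared by independent insertions calls for a weaker or native promoter.

3. Compare one and two transgene copies in the mutant. Improvement with two suggests insufficient expression. Stain the nervous system and muscle if an antibody exists, and check for isoforms that the cDNA omits. A genomic construct or duplication is the best remedy, since it restores native regulation and splicing. While checking isoforms, see whether the transcript also encodes a second protein. This is uncommon, but a point mutation in a shared message can lower both products, and the cDNA replaces only one. If there is a partner, compare its protein level in rescued and control flies, and if it is low, rescue with both coding sequences intact.

4. Use controls from the same backcrossed background, matched for white and yellow, because both background and markers affect behaviour. Rear everything at equal density, and score about ten vials of ten flies per genotype and sex, blind, with the vial as the replicate. Record eclosion too, as the two defects may separate.

If the results remain ambiguous, recreate the allele by CRISPR in a clean background and repeat the rescue. Meanwhile, the line supports the conclusion that the cDNA rescues lethality, but its locomotor defect should not be attributed to the gene.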